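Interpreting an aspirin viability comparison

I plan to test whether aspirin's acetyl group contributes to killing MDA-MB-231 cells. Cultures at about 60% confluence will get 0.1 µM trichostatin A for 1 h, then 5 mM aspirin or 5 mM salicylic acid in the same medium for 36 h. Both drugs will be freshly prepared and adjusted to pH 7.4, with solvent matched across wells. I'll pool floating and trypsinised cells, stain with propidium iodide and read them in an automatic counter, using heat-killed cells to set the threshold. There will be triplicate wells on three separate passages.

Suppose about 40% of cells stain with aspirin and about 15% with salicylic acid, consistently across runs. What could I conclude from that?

My first question is whether trichostatin A or salicylate could be killing cells on their own. Both could, particularly since the trichostatin A stays in the medium throughout. But both arms receive the same inhibitor, and salicylate's toxicity is exactly what the comparison is meant to account for. Their combined effect, plus background death, is already contained in the 15%. To explain the 25-point gap, that shared toxicity would have to be far greater in the aspirin wells, which would itself mean that the acetyl group matters. The missing baseline only stops me from saying how much of the 15% is due to salicylate.

I also wonder about hydrolysis, since much of the aspirin will become salicylate and acetate over 36 hours, releasing acid after the pH has been set. Even complete hydrolysis gives only 5 mM acid against roughly 25 to 45 mM bicarbonate in a CO2 incubator, which I estimate would lower the pH by about 0.1 unit at most. Neither that shift nor a few millimolar acetate is likely to kill an extra quarter of the cells. Otherwise, hydrolysis just makes the two treatments more alike.

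Could the counting create the gap? Pooling floating and attached cells avoids the main selective loss. Cells that disintegrate completely will be missed, and growth arrest changes the denominator, so I would glance at total counts. Still, salicylate also slows growth at this dose, and I see no reason to expect a large enough imbalance to turn 15% into 40%.

I would conclude that aspirin causes substantially more membrane-permeable cell death than equimolar salicylate in trichostatin A-treated MDA-MB-231 cells, supporting a contribution from its acetyl group at 5 mM. Protein acetylation is a plausible explanation, although this comparison does not identify a target. Claiming that trichostatin A enhances the effect would require matching arms without it.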